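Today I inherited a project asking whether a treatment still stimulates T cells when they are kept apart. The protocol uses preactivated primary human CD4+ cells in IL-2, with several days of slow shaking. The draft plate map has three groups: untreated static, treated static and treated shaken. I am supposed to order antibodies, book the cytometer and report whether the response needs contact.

If I rushed this, I could report that the treatment fails without contact when it actually works. Shaking alone is likely to pull CD25 and ICAM-1 down, and neither earlier activation nor IL-2 guarantees otherwise. A real increase might only bring shaken cells back to the untreated static level.

I therefore need a fourth group, untreated and shaken. All four will come from the same activation for each donor, with plate type, volume and density held constant. I will collect both markers' intensities on live singlets, plus percent positive, at plating, near 48 hours and at the endpoint.

My first calculation will be log2(shaken / static) for untreated intensities, which I expect to be negative. Next comes log2(treated / untreated) within each motion condition, paired by donor. I also want viability counts, pictures of the clusters and static wells with LFA-1 blocked before I say anything about contact.

I should not take the decline for granted, as the evidence is sparse and other groups' findings conflict. A pilot will let me check it and choose donor numbers.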